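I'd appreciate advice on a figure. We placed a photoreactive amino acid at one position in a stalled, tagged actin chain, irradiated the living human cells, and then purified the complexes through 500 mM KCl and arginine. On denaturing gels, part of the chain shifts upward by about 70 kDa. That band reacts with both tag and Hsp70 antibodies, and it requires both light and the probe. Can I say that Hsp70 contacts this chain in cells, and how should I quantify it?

Report the contact, and quantify it as shifted tag signal divided by total tag signal across replicates. Show your controls alongside it.

Hsp70 recovered after high salt becomes ambiguous when co-purification is the only evidence, because loss of the 40S subunit may give it new sites on the ribosome. Your covalent bond formed from a probe within the chain while the cells were alive, so later washing cannot have created it. No further mapping is needed. Since photocrosslinking captures only some contacts, the shifted fraction will usually understate engagement.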